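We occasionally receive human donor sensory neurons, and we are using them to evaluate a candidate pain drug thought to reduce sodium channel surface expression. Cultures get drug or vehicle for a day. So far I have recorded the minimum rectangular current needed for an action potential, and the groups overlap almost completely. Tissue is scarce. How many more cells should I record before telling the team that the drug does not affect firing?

Change the stimulus before adding cells. Even with fewer sodium channels, a neuron may produce one spike at the sharp edge of a pulse. A gradual rise gives the remaining channels time to inactivate and can uncover the shortage.

From −60 mV, run 1 s ramps in 100 pA increments until the neuron fires reliably or you hit 10 nA. Check that most vehicle cells fire below this limit. In the same neuron, find rheobase with 1 s steps, also 100 pA apart, and count action potentials at one through four times that value.

Base your verdict mainly on ramp rheobase and the share of cells responding to ramps. A neuron that answers steps but no ramp counts as a nonresponder, censored at 10 nA. Leaving such cells out would understate the drug's effect. Use Fisher's exact test on the shares, bearing in mind that scarce tissue limits its power.

This reasoning comes from prolonged depolarization, and its extension to drugs is uncertain. Running both waveforms lets you see whether it holds for yours.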